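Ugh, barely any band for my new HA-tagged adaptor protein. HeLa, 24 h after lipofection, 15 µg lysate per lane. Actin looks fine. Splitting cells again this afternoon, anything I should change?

My best bet is low transfection efficiency or modest expression, since actin only tells you that loading and transfer were broadly fine. Today, seed enough wells to be 70 to 80% confluent tomorrow, including extras for GFP, a known good HA construct and an untransfected control.

Work through the causes in this order:

1. Delivery may be poor. Try 2.5 µg of clean plasmid and about 5 µl of Lipofectamine 2000, or your reagent's equivalent, per six-well well. Spike in 10% GFP plasmid, and if fewer than about a third of cells turn green, check the DNA on a gel and titrate the lipid.

2. Detection may be weak. If the HA control is also faint, use fresh antibody overnight at 4 °C and a more sensitive substrate. Load 30 to 40 µg either way, and harvest at both 24 and 48 h.

3. The protein may be in your pellet, as adaptors often associate with membranes or cytoskeleton. Lyse one well directly in hot SDS sample buffer and shear the DNA. A much stronger band means you need harsher extraction.

4. It may be unstable. Give one well 10 µM MG132 for the last 4 to 6 h, alongside a DMSO control, and use fresh protease inhibitors. If that rescues it, try coexpressing its binding partner or moving the tag.

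5. The construct may be at fault. Send it for whole-plasmid sequencing today if you haven't already, checking the promoter, Kozak context and tag frame, and that no stop precedes a C-terminal tag.

Look at the cells before harvesting, too. Lots of floaters with the adaptor alone suggest toxicity, in which case use less DNA and harvest at around 16 h.

If the controls and sequence are fine but the band stays faint, try HEK293T cells, which usually express much more, or switch to 3xHA at the other end. You could also move the insert into a vector with a different 5′ untranslated region, since a backbone that works well for other coding sequences can still express yours poorly.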